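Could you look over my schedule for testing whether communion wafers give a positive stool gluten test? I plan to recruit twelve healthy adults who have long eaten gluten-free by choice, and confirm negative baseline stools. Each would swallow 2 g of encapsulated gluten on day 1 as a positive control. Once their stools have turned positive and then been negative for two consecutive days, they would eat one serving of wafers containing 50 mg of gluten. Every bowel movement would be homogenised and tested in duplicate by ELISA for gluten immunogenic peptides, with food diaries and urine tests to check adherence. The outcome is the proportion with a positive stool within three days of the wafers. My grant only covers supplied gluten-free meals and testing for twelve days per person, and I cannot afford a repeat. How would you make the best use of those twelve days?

Your positive control contains forty times as much gluten as the wafers, and it goes through the same bowel first. If just a few percent of it lingers, that is comparable to the whole dose you are trying to detect. The colon mixes and retains its contents unevenly, so two negative days do not guarantee that the next stool will be negative. A residue below the assay threshold could also add to the wafer signal and push it over. Either way, you would blame the wafers for a positive they might not have produced alone.

The order also puts your budget at risk. If someone stays positive until day 7, their two negative days take you to day 9, and the wafers on day 10 barely leave time for follow-up. Anyone slower loses the measurement you actually care about.

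I am much less worried about the other sources of error. Supplied meals, negative baselines, diaries and urine tests cover stray gluten about as well as you reasonably can. Homogenising deals with patchiness within a stool, and collecting every movement means you should not miss a brief signal. But none of those can tell you which dose a peptide came from.

The control only has to show that you can detect gluten in that person, and it can do that at the end. Carryover matters far less in that direction, because anyone still positive from the wafers has already shown that they excrete detectable peptides. You also no longer have to pay for the days spent waiting for the large dose to clear.

So I would reverse the order, and I am confident that is the better use of your money. Use days 1 to 3 for supplied meals and baseline stools. Give the wafers on the morning of day 4, and close your primary outcome 72 hours later, on the morning of day 7. Keep collecting through that day to catch late arrivals, then give the 2 g capsules on day 8 and collect through day 12.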